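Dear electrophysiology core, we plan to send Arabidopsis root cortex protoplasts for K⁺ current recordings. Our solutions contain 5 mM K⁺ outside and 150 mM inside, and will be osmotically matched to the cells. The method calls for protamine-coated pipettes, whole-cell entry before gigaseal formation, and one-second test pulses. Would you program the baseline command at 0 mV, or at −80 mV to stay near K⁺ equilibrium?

Dear colleagues, osmotic bursting is the first fear with protoplasts, but your matched solutions should prevent it. We paid more attention to the order of events, since your cells will be under clamp before they have sealed. When a method reverses the usual order, its usual settings need to be justified afresh, especially those applied for minutes at a time.

The −80 mV baseline is such a setting. Arabidopsis leaf protoplasts that open before sealing often respond to negative holding with an escalating inward current and are lost. We have only one laboratory's experience to go on, and no mechanism, so we can merely suspect the same of root cells. The risk is that we would report your samples as unrecordable when the command was at fault.

We would start at 0 mV, where leaf cells usually settle to a smaller, stable current within ten minutes, even with K⁺ channels open. Please send enough material for us to alternate both commands in a pilot, following drift and survival and checking resistance with small steps. If roots share the problem, they should last longer at zero. Until we know, our working protocol will use 0 mV from before contact through settling, and for 20–30 seconds between pulses.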